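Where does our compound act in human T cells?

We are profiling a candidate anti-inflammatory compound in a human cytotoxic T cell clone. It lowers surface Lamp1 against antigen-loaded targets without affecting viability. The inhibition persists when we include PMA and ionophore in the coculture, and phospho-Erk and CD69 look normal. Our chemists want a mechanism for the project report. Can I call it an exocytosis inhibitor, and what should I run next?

People commonly read failed drug rescue as a block in exocytosis, but this overlooks adhesion. PMA and ionophore stand in for proximal TCR signals, yet alone they may release few granules. The rest of the response depends on integrins engaging the target. A compound that disturbed talin function could give your whole pattern, and even leave centrosome polarisation intact.

Run these steps with compound and vehicle side by side.

1. Prepare unstimulated, drugs-only, targets-only and drugs-plus-targets wells. Begin at 10 ng/mL PMA and 1 µM A23187, titrate the antigen, and read Lamp1 and CD69 at 90 minutes.

2. Include 10 µg/mL LFA-1-blocking antibody and its isotype control. Support for this approach is mostly from mouse cells and not all groups agree, so verify your clone's drugs-only response and its sensitivity to blockade. Stain the targets for ICAM-1 too, since without it other integrins may do the work.

3. Calculate Lamp1 with drugs plus targets minus Lamp1 with drugs alone. **This is the most informative comparison.** If the compound shrinks only that difference, suspect contact. If it lowers a drugs-only response that is clearly above background with vehicle, suspect secretion.

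4. Label the clone and targets in different colours, combine them 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Conjugation is double-positive events divided by total T cell events.

5. Stimulate with beads carrying peptide-MHC, with or without ICAM-1 on the same bead. Separate beads give no boost. If the compound abolishes the boost, the LFA-1 pathway is implicated.

6. If so, measure binding by adhesion to ICAM-1 and pulling with DNA tension probes. Cells can bind without pulling, although a distinct role for force is less firmly established.

Move to granule assays if contact is intact. For now, tell your chemists that the compound inhibits target-induced degranulation despite TCR bypass, with adhesion, granule delivery and fusion all still possible.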